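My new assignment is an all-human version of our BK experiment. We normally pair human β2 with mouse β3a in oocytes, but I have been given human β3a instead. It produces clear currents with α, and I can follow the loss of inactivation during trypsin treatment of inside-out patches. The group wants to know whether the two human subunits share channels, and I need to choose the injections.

Expression alone does not reveal how a subunit competes. Mouse β3a works at low doses, yet equimolar human β2 all but hides it. That bias is unexplained, so I must measure it afresh for human β3a.

Using parallel cRNA preparations and one oocyte batch, I will hold β2:α near 1:1 and try β3a at 1, 4, 8, 12 and 24 times β2, shifting the range if tails are never intermediate. Injected amounts Q become an effective β2 fraction through p = sQ2/(sQ2 + Q3).

Human β3a inactivates more slowly and less completely, so I need fresh single-β controls with distinct digestion constants. These give a = exp(−t/τ2) and b = exp(−t/τ3). I will fit steady current, normalized after complete digestion, to mixing, [1 − pa − (1 − p)b]^4, and segregation, p(1 − a)^4 + (1 − p)(1 − b)^4. Both assume negligible steady current before digestion, so I must check that and allow for any residual current. Each model gets just one s across all ratios, and I will trust it only if the residuals hold up in every mix.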